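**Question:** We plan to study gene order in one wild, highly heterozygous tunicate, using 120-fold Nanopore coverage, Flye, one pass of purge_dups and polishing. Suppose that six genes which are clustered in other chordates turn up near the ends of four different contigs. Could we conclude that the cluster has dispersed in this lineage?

**Best answer:** You would be treating the places where a reconstruction stopped as real boundaries. A program given two versions of the same thing often stops where they disagree, and deleting one version afterwards leaves the break in place.

Your animal's two haplotypes fork the assembly graph, so even an intact cluster could come out in pieces and look dispersed.

Rebuild before interpreting it. Align the reads to the whole draft, flagged haplotigs included, with LAST and last-split. Discard those assigned to haplotigs, keep all others, and run Flye from scratch. Repeat, resetting the purging cutoffs, until no haplotigs are found. Choose the round that best balances contig N50 and BUSCO duplication without losing completeness, which needn't be the last. Claim dispersal only where continuous, read-supported sequence shows the genes to be far apart.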